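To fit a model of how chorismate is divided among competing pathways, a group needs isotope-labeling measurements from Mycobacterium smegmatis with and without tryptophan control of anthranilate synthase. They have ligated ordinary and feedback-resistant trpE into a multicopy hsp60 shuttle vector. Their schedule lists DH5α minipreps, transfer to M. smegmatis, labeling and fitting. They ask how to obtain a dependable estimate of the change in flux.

A rushed estimate could show no change because the only variant plasmid recovered was inactive. Every miniprep comes from a cell that survived its plasmid. Since hsp60 drives expression in DH5α, survival requires tolerating unregulated TrpE, which may be harmful even on LB and without its partner subunit. Ordinary trpE can therefore pass while every working variant is lost.

It follows that the group should skip that host, electroporate desalted variant ligation into M. smegmatis, and sequence promoter-to-insert-end amplicons before labeling. This mechanism remains unproven, but parallel DH5α transformations can reveal the selective loss.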